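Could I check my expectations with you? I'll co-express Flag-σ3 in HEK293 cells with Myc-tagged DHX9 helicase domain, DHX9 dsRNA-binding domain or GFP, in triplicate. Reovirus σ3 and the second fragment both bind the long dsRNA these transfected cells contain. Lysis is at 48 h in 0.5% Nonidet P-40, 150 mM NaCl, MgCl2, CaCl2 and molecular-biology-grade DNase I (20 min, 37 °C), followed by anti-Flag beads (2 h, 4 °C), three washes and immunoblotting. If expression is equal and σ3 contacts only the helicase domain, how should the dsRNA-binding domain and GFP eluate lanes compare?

The only nuclease in your buffer is DNase I, and molecular-biology-grade enzyme is normally RNase-free, so it will leave the dsRNA intact. That matters because σ3 and the DHX9 dsRNA-binding domain both bind that RNA, and a long duplex has room for many copies of each. The Flag beads can then collect σ3, the RNA attached to it, and the DHX9 fragment sitting further along.

Would anything else break that bridge? The 20 minutes at 37 °C gives endogenous RNases some opportunity, but duplex RNA is fairly resistant to them, especially when coated with protein. Nonidet P-40 at 0.5% and 150 mM NaCl are mild enough to preserve the binding, and three washes in similar conditions are unlikely to strip it. GFP doesn't bind dsRNA, so it can't report on this route.

So I'd expect a clear Myc band in the dsRNA-binding domain eluate and a blank or nearly blank GFP lane, even though σ3 contacts only the helicase domain. It would probably appear in all three replicates and look like a second binding site.

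I'd split each lysate and treat half with RNase III or Benzonase before adding the beads, checking that the dsRNA has gone. RNase A alone is unreliable on duplexes at this salt concentration. After effective digestion, the dsRNA-binding domain should fall towards the GFP background, while the directly bound helicase domain should remain.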